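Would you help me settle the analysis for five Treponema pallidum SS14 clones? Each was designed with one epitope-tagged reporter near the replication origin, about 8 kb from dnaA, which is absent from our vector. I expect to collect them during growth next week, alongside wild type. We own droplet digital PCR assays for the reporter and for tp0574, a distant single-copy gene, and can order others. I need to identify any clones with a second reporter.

The customary reporter-to-tp0574 ratio could condemn good clones, because in SS14 one copy at this site reads roughly a third to two-thirds high against that gene. Order a dnaA assay instead, since this neighbor removes most of the excess. Digest to separate tandem copies without cutting the targets, then divide reporter concentration by dnaA concentration. Define your single-copy range by measuring the native insertion site against dnaA in replicate, similarly harvested wild-type samples. Investigate clones that repeatedly exceed it, and give all five a vector backbone test and whole-locus PCR.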